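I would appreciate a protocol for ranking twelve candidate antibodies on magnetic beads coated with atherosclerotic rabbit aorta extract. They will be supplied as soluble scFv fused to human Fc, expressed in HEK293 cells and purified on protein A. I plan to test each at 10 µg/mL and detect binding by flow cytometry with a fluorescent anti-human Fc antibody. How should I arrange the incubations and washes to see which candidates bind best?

Wash the beads before adding the detection antibody, as in any ordinary indirect stain.

The order needs special thought when these beads are used with untitred scFv-phage supernatants. There, spinning ahead of anti-pVIII lets abundant phage particles raise the background, so the antibody goes in first and the wash follows. Your samples are purified proteins from mammalian cells and contain no phage to produce that signal. Leaving unbound scFv-Fc in the tube would simply let it compete with the beads for your anti-Fc reagent.

1. Dispense equal amounts of beads for each candidate, in duplicate. Include an irrelevant scFv-Fc at the same concentration, a tube receiving detection antibody only, and a known binder if you have one.
2. Add each protein at 10 µg/mL in PBS containing 1% BSA, and mix gently for an hour at room temperature.
3. Collect the beads, discard the liquid and wash twice in PBS, resuspending fully each time.
4. Add the fluorescent anti-human Fc at the supplier's recommended dilution. Choose one cross-adsorbed against rabbit IgG, since the extract may contain some. Incubate for 30 to 60 minutes in the dark.
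5. Wash twice more, resuspend in PBS and acquire 10,000 bead events per tube, keeping the instrument settings fixed.
6. Divide each candidate's geometric mean fluorescence by that of the irrelevant scFv-Fc, and rank the ratios.
7. Run a dilution series of the leading candidates, because brightness at one concentration reflects antigen abundance as well as affinity.

Keep the wash in step 3 for all twelve, and take the best candidates on to aorta sections to see where they bind.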